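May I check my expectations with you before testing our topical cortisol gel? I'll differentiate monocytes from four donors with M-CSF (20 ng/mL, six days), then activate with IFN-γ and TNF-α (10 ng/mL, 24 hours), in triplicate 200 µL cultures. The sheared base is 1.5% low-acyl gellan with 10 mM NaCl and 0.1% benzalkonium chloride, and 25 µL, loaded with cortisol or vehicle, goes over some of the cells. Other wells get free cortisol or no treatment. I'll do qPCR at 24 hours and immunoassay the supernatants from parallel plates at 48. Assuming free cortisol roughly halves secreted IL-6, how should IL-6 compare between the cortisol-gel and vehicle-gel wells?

Let's begin with everything that enters the well. Cortisol is small and should leave a sheared gellan gel within hours, so on delivery alone we'd expect something approaching the halving seen with free drug. But the gel also brings benzalkonium chloride. At 0.1%, that is 1 mg/mL, so 25 µL carries 25 µg. In a final 225 µL, we get about 110 µg/mL, or 0.011%.

Now we set that beside what macrophages tolerate. Benzalkonium is a membrane-disrupting cationic detergent, and over a day or two it kills cultured cells at roughly a few to ten µg/mL. We're about tenfold or more above that, with the cells beneath the gel closest to the source and nothing washing it away.

Could binding rescue us? Gellan is anionic and will hold some benzalkonium, and any serum protein will take up more. But we'd need well over 90% kept away from the cells for 48 hours, while the medium's salts compete for the gellan's charges and cell membranes soak up the detergent. Binding may slow the damage, but it is unlikely to prevent it. Both gels carry the same dose, so the vehicle control is matched, yet neither set of wells would retain many cells able to respond.

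So we should expect IL-6 to be very low in both the cortisol-gel and vehicle-gel wells, probably below the free-cortisol wells, with little difference between them. If the activation medium stays on, both will retain the IL-6 made before dosing, again with little difference. The 24-hour RNA will probably be scant too. That outcome would reflect cell death and tell us nothing about cortisol delivery. We should make both gels without benzalkonium for this assay and check viability, including a preservative-only well. With that change, we can reasonably expect the cortisol gel to bring IL-6 towards half the vehicle value.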